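Someone sequencing a gland's RNA would naturally assume that the genes with most reads supply the most peptide. I have been reading that some genes, for unknown reasons, pile up reads in a tail that encodes no peptide at all. Counting the whole transcript can put a scarce product near the top.

What I take from this is that a total can be large while the part I care about is tiny.

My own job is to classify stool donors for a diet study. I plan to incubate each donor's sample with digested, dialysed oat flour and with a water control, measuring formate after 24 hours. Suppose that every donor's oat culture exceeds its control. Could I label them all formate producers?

Final formate is my whole-transcript count, and formate delivered by the oats would be the tail. Digests can hold on to acids through dialysis, and the water control lacks that contribution. Everyone could pass because everyone got the same flour, even donors whose microbes were removing formate.

So I could not. Unlike reads, these molecules can't be sorted by position, and I must separate them by time. I will sample each oat culture and control immediately after inoculation, and again at 5, 10, 16 and 24 hours. A donor counts as a net producer from oats only if formate rises from that vessel's baseline by more than it does in the control.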